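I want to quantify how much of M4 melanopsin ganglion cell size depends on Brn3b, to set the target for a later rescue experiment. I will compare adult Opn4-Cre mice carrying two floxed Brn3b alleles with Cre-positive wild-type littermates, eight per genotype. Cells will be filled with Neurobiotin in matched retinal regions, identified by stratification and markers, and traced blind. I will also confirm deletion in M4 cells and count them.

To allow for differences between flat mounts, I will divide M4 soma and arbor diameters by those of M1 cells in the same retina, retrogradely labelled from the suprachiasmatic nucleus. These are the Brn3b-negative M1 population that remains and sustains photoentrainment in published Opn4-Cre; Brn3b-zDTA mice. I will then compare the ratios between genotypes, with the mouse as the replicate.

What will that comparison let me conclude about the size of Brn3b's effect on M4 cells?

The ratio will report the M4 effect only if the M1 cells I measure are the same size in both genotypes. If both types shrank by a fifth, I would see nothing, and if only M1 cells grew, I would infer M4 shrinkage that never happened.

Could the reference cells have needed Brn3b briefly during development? They could, and they might still express a little. Ablation sorts cells into dead and alive, whereas expression varies continuously. I have no reason to assume that the promoter activity needed to kill through a toxin is the same as that needed for Brn3b to affect growth. These survivors could therefore be called negative and still depend on the gene, which Opn4-Cre will delete in them too.

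If Brn3b enlarges M4 cells, its most plausible effect in a related subtype is in the same direction. My denominator would then fall along with my numerator, making the effect look small or absent and leaving my rescue target too low. The ratio alone can tell me only whether M4 cells change proportionally more or less than M1 cells.

I will instead compare absolute M4 soma and arbor diameters, with the mouse as the replicate, and base the rescue target on that difference. Preparing both genotypes together should leave mounting variation mostly as scatter. I will also analyse M1 diameters separately to see whether they shrink.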